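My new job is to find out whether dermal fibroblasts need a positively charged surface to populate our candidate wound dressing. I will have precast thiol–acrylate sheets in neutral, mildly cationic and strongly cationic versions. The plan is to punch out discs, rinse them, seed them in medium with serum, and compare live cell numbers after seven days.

Sparse growth on a rinsed neutral disc won't settle this. With a glioblastoma line in serum on PEG diacrylate-crosslinked gels, rinsing alone makes charge look essential. Yet dialysis followed by ethanol gives neutral gels about ten times as many live cells at a week, matching strongly cationic ones. The reason is unknown, and fibroblasts are an open case, so I have to check mine.

I'll cast from sterile ingredients and halve all three batches, the neutral one included. One half gets rinsing only. The other spends several days dialyzing in water and then 1 hour in 70% ethanol. Everything gets three PBS washes and 1 hour in medium at 37°C. I'll seed it all together, beside plastic controls, and score live cells, dead cells and shape on days 3 and 7.

If the cationic discs keep their lead, I'll report that it survives this processing, which wouldn't rule out residues. If neutral discs draw level, I'll drop charge as a requirement for colonizing processed sheets and process every candidate before comparing them.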